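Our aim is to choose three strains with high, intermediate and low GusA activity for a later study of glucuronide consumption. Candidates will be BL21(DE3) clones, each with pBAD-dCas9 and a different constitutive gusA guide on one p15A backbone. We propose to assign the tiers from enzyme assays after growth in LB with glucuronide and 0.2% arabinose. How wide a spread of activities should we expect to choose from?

Tiers assigned from those cultures would label weak guides as strong, since 0.2% arabinose lowers GusA activity even without a guide. Normalizing to an induced control would not reopen the compressed range. Without arabinose, we expect about a 100-fold span between no-guide cells and the best guides. We will first assay a few candidates and a no-guide strain in both media, including a no-guide baseline with neither glucuronide nor arabinose. If good guides approach that baseline uninduced, we will assign all tiers from cultures grown without arabinose.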